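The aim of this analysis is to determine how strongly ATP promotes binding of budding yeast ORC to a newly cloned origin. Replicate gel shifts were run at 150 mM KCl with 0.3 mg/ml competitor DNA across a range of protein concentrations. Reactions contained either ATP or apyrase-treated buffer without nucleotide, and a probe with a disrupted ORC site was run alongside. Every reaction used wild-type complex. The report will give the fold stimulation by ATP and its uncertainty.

The standard comparison of lanes with and without ATP will be used. These salt and competitor levels cause trouble when Orc4-R267A stands in for a complex that binds normally but cannot hydrolyse, since that mutant loses ATP-stimulated binding in such gel shifts. Here all the protein is wild type and the question concerns only the presence of ATP. No mutant validation or ATPγS series is required.

For each lane, we will subtract background and calculate the bound fraction as shifted/(shifted + free), taking the band that contains a single ORC. Values will be normalised to a reference ATP lane on the same gel. Fold stimulation will be binding with ATP divided by binding without it at the same protein concentration. We will use concentrations below saturation, because a nearly exhausted probe compresses the ratio.

We will report the geometric mean across independent replicates, with a confidence interval calculated from the log ratios. The disrupted-site probe will show whether binding is sequence-specific. The result will be described as stimulation by ATP, with no claim about hydrolysis.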